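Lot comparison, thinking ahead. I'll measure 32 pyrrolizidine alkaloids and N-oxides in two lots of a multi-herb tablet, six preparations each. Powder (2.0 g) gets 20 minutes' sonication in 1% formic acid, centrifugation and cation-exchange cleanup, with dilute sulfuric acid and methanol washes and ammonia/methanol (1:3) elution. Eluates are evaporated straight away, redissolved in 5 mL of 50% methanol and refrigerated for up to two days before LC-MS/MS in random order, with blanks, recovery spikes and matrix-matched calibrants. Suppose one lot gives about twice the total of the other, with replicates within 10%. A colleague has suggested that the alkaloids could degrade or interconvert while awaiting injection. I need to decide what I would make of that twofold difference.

The colleague's concern requires a large change that treats the lots differently. To produce a twofold gap from equal contents, about half the total would have to disappear from one lot's vials while the other's stayed intact. Pyrrolizidine alkaloids and their N-oxides are generally stable for days in cold aqueous methanol. The harshest exposure is the ammoniacal eluate, where esters could slowly cleave, and prompt evaporation keeps that short. Any reduction of an N-oxide to its parent would also largely conserve the total, provided both are on the panel and individually calibrated.

Random injection order gives both lots a similar spread of waiting times, so substantial ongoing decay would appear as scatter and a trend through the run. Agreement within 10% leaves little room for it. A rapid, lot-specific loss completed before the first injection would escape that check, but it is implausible in cleaned extracts and would show in that lot's recovery spikes.

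The error that need not cancel is the matrix effect. Herbal ingredients vary between lots, so a single calibration matrix may match one better than the other, and good precision would not reveal this. However, the dominant alkaloids would need about twice the combined recovery and response in one lot. For the same formulation after cation-exchange cleanup, a rough expectation is a difference of 10 to 20%. Spiking both lots tests this directly.

With clean blanks and comparable recoveries, the result should be read as a real, approximately twofold difference in the summed content of the 32 measured compounds. Two days of refrigeration is not a credible explanation, and the procedure can stand. Reinjecting an early vial from each lot at the end against fresh standards would document stability for the colleague.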